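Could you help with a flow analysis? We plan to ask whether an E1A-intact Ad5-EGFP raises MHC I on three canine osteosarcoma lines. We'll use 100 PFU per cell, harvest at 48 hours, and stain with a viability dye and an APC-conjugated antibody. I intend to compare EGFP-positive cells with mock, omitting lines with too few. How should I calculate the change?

Spillover from EGFP needn't trouble you, since APC is well separated from it. Your gate matters more, because it admits cells only if they complete steps beyond the one you care about, and such filters reject real positives. Heparin analysts hit this when they use enzyme cleavage to recognise an unsulfated site: many qualifying fragments stay uncut, some probably because the adjacent sugar must suit the enzyme too. You could similarly omit infected, responding lines.

Mouse tumor cells can stay dark yet express E1A, raise MHC I and CD80, and respond in vivo. Dog cells may differ, so blot for E1A at 24 and 48 hours against an immediately washed control, keeping every line with new expression. Then analyse all live cells, dividing treated by mock background-subtracted median fluorescence across three independent experiments.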